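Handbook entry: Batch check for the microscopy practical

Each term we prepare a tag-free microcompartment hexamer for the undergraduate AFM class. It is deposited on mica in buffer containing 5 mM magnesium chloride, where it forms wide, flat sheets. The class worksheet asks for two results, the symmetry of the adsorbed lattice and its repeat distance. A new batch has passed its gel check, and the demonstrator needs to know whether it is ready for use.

Use the standard magnesium deposition. Direct adsorption can conceal curvature, so work on three-dimensional shape calls for a flexible cationic tag to tether the sheet. This worksheet asks only about packing on mica, for which a flat, firmly held layer is an advantage.

1. Deposit the usual amount on freshly cleaved mica in the usual buffer. Magnesium helps the untagged protein attach to the negative surface.
2. Wait tens of minutes and rescan until ordered sheets appear. Change the loading only in small steps, because coverage can rise abruptly.
3. Image gently under liquid without glutaraldehyde, which can disrupt the sheets.
4. Take a Fourier transform of one ordered region in a single frame, since sheets remodel between scans. Six evenly spaced first-order spots indicate hexagonal packing.
5. Measure across ten center-to-center intervals and divide by ten, which reduces the error in locating centers. Reverse the slow scan direction and repeat to check for drift.
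6. Release the batch if symmetry and spacing match earlier batches within their normal scatter, since those are the quantities students will measure.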